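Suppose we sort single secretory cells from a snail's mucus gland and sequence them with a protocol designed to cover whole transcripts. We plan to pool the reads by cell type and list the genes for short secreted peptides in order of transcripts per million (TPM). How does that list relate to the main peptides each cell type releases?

Start from how reads are counted. Take a transcript with coding length C, untranslated length U, and mean depths c and u over those regions. TPM is roughly proportional to average depth:

(Cc + Uu) / (C + U).

When u equals c, this reduces to c, whatever the lengths. When U is large and u greatly exceeds c, the untranslated reads set the score. Two related venom peptide genes of the ant *Tetramorium bicarinatum* have this excess in their long 3′ untranslated regions, and rank high despite scarce or undetected peptide. Its frequency in snails is unknown.

So inspect each leader's alignments, verify its boundaries, and divide mean 3′ untranslated depth by c. Compare with well-expressed transcripts of similar total and untranslated length in that library. Shared skew means library bias needs attention first.

If the candidate stands out, exclude mapping errors and rank every candidate by:

c = aligned coding bases / C.

This eliminates u, though it may not predict peptide levels better. Report both orders, and settle disagreements by mass spectrometry of the mucus.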